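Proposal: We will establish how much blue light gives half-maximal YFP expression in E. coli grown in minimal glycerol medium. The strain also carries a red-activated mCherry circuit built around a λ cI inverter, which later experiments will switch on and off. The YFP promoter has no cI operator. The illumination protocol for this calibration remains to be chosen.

Review: The calibration will share a cell with an inverting switch. These switches contain the most repressor when their output is silent, so leaving one uninduced need not give a neutral background.

If the authors calibrate without red, they will be calibrating at peak cI. Their chosen blue dose may then give more YFP than intended whenever mCherry is induced.

For reasons still unknown, a cI inverter can suppress an unconnected circuit while its own output is off, which is the opposite of what reporter burden predicts. I ask the authors to list expected cI for each condition and to measure the blue curve at zero, intermediate and saturating red, using background-corrected YFP per OD. They should repeat this with the red sensor lacking its inverter. A red-dependent rise in YFP that vanishes in that strain would implicate the inverter.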